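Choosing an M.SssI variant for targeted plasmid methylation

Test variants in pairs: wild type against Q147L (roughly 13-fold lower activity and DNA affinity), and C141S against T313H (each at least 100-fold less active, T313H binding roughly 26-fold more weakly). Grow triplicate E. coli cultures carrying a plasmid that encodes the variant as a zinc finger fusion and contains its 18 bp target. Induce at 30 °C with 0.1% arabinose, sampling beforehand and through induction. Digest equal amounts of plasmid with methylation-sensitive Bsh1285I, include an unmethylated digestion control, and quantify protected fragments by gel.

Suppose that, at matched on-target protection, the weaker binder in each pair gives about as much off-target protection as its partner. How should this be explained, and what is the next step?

It helps to follow the methyl group from SAM to the gel. The fusion transferring it is either anchored at the 18 bp site or elsewhere in the cell. Anchored enzyme methylates nearby CpGs at a high effective concentration, and may reach others by looping. With only one target per plasmid, induced protein probably outnumbers targets, leaving the excess to methylate any accessible CpG. Weakening the catalytic domain's DNA binding slows both routes. Unless tethering saturates that domain, they slow by similar factors, and inducing longer to match on-target protection restores the background too.

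Could the zinc fingers be hiding a real gain? Their nonspecific binding could carry a weakened enzyme to other DNA, but it would have to supply most of the off-target activity, for both weak and strong binders. Fingers recognising 18 bp should strongly prefer their site, and M.SssI can find CpGs unaided. Some contribution is possible, but the simpler kinetics already explain both pairs, so I wouldn't expect a different targeting domain to rescue the strategy.

Once deposited, the mark is diluted by replication, and heavily methylated plasmid could be lost in a host with methylation-dependent restriction, so the strain should lack Mcr and Mrr. The digest then reports only CpGs within Bsh1285I sites, and incomplete cutting would mimic protection. Your unmethylated control checks the cutting, and the other losses apply similarly to partners at matched methylation. Comparing points below saturation, these are unlikely to erase a large gain.

I'd accept the result: lowering M.SssI's own DNA affinity does not appreciably improve specificity here, because it reduces targeted and untargeted methylation together. Choose the variant whose activity gives a controllable window, probably C141S or T313H. Next, reduce the excess fusion with lower expression, including a plasmid lacking the target to measure untethered methylation. If background remains too high, try a split methyltransferase that assembles at the target.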